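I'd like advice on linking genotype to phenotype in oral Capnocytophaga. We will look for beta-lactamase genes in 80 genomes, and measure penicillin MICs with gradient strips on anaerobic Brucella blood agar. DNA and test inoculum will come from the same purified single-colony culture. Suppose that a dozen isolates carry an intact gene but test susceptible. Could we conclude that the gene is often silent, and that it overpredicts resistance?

Most people would first suspect that the gene and the MIC belonged to different strains, but your shared, purified culture deals with that.

I am more concerned that you are judging one test against another which is itself only an approximation. When the yardstick misses real positives, each one that the other test correctly finds is scored as a false alarm. A fault in measurement then looks like interesting biology.

Your yardstick is the strip, and your dozen discordant isolates are just what its misses would look like. You could reject a useful marker, or spend months seeking the mechanism of a silence that doesn't exist.

In Capnocytophaga and fastidious anaerobes, strips can put penicillin MICs too low, losing around half of the resistance detected by agar dilution. That proportion is loosely established and the cause is unexplained, so some of your genes could still be silent. Retest the strip-susceptible isolates by agar dilution, including those without a gene, so that both groups are judged alike. Use doubling dilutions across the same breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K, with about 100,000 colony-forming units per spot and reference strains, and read at 48 hours anaerobically. Only carriers that remain susceptible there count as evidence that the gene overpredicts resistance.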